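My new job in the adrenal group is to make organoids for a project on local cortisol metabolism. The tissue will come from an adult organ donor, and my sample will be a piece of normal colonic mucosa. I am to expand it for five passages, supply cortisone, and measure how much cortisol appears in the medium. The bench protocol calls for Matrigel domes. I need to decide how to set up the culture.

Primary adult human adrenocortical cells grow adherently in Matrigel and are mostly lost at passaging, which is why they are grown in suspension and expanded only to about passage three. Their stem cells may divide too little, or the cells may attach and be recovered poorly.

My cells, however, are colonic epithelium. Colon crypts contain vigorously dividing stem cells, and their organoids are readily recovered from Matrigel over many passages. Neither explanation applies, and measuring cortisol does not change how the cells grow. The bench protocol is the right one.

First, I will wash the mucosa in cold PBS, trim away the underlying tissue and cut it into small pieces. I will incubate these in cold EDTA solution, then shake or pipette them to release the crypts.

Next, I will pellet the crypts, resuspend them in ice-cold Matrigel and place domes in a warmed 24-well plate. After 10 to 15 minutes at 37°C, I will cover them with our usual human colon medium, containing Wnt, R-spondin, Noggin and EGF, with Y-27632 for the first few days.

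The cultures will stay at 37°C in 5% CO2, with fresh medium every two or three days. About once a week, I will break up the domes in cold medium, fragment the organoids and embed the pieces in fresh gel.

For the assay, I will add cortisone to matched wells and collect medium after a fixed interval, along with the usual vehicle and cell-free controls. I will measure cortisol by mass spectrometry and normalise it to the number of cells.

I will thaw the Matrigel on ice the night before the tissue comes, plate the crypts in domes, and carry them through all five passages as planned.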